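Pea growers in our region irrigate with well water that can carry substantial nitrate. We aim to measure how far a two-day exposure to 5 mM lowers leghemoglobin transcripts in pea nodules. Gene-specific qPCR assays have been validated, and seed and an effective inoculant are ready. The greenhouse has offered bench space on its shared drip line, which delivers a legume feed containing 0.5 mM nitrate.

Using drip-line plants as controls could make the response look too small. Good nodulation does not show that leghemoglobin is unaffected, and in Lotus this concentration can shrink apparent repression by a factor of about two. That size cannot be assumed for pea, so we will measure it.

Pots will stay off the line and receive nitrogen-free solution from inoculation. Two days before a common harvest at four weeks, they will be randomized to unchanged solution, 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl.

Each transcript will be efficiency-corrected and scaled to the geometric mean of two references verified as stable. The primary outcome is the nitrate-free mean divided by the 5 mM mean. The secondary outcome is the fraction lost at the low dose, f = 1 − (0.5 mM mean / nitrate-free mean). An f of one-half would mean that a low-nitrate control halves the reported fold change.

We will attribute a decline to nitrate only if KCl leaves expression near baseline, and will draw no conclusion about fixation.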